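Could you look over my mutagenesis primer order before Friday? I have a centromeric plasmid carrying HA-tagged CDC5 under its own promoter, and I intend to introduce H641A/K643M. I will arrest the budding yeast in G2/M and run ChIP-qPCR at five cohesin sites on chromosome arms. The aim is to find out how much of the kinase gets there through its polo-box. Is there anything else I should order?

Order primers for W517F/V518A/L530A and make that your main test. It eliminates nearly all Cdc5 at cohesin, whereas H641A/K643M holds on to about 50–70% of the signal and would make an almost complete dependence look modest. The better bet for this gap is that the remaining cleft still binds Scc1 without the phosphate contacts, with damage to the triple mutant's fold or stability as the less likely alternative.

That makes a test with normal Cdc5 valuable, so also order primers for Scc1-S183A/S194A/S195A/S219A/S220A. These substitutions displace the kinase, while changing Scc1's Cdk sites does not. Confirm by ChIP that the altered Scc1 remains on chromosomes.

Your new CDC5 plasmid will not keep cells growing by itself. You can carry it in a host with galactose-controlled CDC5, switching to glucose during a G1 block before releasing into the G2/M arrest. Measure all five sites against wild-type and untagged strains, and compare soluble protein on an HA blot.

Add both primer sets on Friday, and keep H641A/K643M as your intermediate allele.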